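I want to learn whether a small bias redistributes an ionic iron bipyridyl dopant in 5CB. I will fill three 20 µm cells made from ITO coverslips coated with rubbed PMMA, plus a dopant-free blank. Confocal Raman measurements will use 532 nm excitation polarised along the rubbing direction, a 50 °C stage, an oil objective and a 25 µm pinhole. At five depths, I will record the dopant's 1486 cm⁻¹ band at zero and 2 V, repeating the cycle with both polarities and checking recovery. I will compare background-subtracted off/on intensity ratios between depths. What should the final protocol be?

My first worry is that 2 V could rotate the director and change the polarised Raman signal without moving any dopant. But 5CB clears near 35 °C, so at 50 °C it is isotropic and has no bulk director to rotate. The oil objective will draw away some heat, though I doubt it can use up a fifteen-degree margin, and nematic texture would be conspicuous. Refraction and collection losses vary with depth, but should cancel in an off/on ratio taken at one position.

The dopant itself has several possible destinations. It could migrate through the liquid, lodge in the PMMA, or gather in an interfacial layer far thinner than my focal volume. All of these are redistribution, although five depths would not distinguish the last two. Ions may also screen the field so effectively that the bulk barely changes, so a flat result would only limit redistribution at my resolution.

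The complex could also stop being visible. It absorbs at 532 nm, so bleaching or oxidation to iron(III) would weaken its resonance-enhanced band and mimic depletion. Bleaching should accumulate with exposure regardless of polarity, which my recovery measurements will expose. Reversible oxidation is harder to exclude because it would also swap sides with polarity. I think it is unlikely to dominate at 2 V across two polymer-coated electrodes, though rubbing could leave pinholes. It would tend to give loss near the anode without a matching gain elsewhere. The blank covers any host or PMMA contribution under the band.

I will run the protocol as written on the three cells and the blank. I will read depletion at one side and enrichment at the other, reversing with polarity and recovering at zero bias, as redistribution. Loss alone I will report as a fall in detectable dopant, with its cause unresolved.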